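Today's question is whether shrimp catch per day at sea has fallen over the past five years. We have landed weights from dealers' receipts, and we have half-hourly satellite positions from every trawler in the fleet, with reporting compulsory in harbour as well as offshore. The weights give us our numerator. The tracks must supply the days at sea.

First, recover the harbour visits that left no position. Even with compulsory reporting, something like one trip in eight may lack a harbour record at one end. Polygons can then count dock time as effort, depressing your catch rate, and flagging gaps won't correct it. So take each gap and subtract (d1 + d2)/v, the distances to port before and after, over transit speed. Inbound before, outbound after, and time left to stop? Split it. Tune that test port by port, confirm with receipts, and set both boundaries using travel time to the dock. Then divide.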